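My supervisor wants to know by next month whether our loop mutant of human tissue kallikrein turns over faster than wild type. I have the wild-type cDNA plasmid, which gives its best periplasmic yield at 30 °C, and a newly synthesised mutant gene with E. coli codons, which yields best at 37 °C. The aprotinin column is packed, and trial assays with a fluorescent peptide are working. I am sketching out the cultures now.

Ordinarily I would grow each at its best temperature and trust the column to even out quality. But impaired enzyme can bind inhibitors too, and codons and temperature alone can shift apparent kcat severalfold. So I will put the mutation into the wild-type cDNA and express both at whichever temperature gives wild type the higher specific activity, judging the difference against independent batches. The evidence behind this covers just one protease, so I will check my ratio by remaking the pair at the other temperature.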